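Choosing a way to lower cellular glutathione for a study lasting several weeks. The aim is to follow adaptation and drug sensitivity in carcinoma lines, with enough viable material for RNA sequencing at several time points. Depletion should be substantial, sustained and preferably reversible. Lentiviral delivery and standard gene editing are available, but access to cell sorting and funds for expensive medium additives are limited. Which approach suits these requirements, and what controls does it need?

I would use buthionine sulfoximine (BSO), which inhibits GCLC. It is cheap, needs no sorting, and many carcinoma lines tolerate deep depletion. Glutathione usually recovers within a few days of washout.

Titrate 5 to 500 µM in each line for a week, and choose the lowest dose giving about 80 to 90% depletion with continued growth. Renew it every two to three days, keeping seeding density and serum lot constant because both affect survival.

Build in these controls:

1. Run untreated, passage-matched cultures at every time point, with at least three independent replicates.
2. Measure glutathione at each harvest, since adaptation can restore it. Days 0, 3, 7, 14 and 28 make a reasonable series.
3. Include a washout arm of one to two weeks to distinguish reversible adaptation from stable change or selection, and track cell death throughout.
4. Use a short glutathione ethyl ester rescue to check specificity affordably.
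5. Test drugs with and without continued BSO, correcting for growth rate.

Confirm key findings with doxycycline-inducible CRISPRi against GCLC, using antibiotic-selected pools, two guides and a doxycycline-treated non-targeting control. That is also the fallback if BSO stops working. GCLM knockout gives stable partial depletion but is irreversible, while GCLC knockouts often need costly supplements.

Freeze viable cells at each time point so you can revisit them.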